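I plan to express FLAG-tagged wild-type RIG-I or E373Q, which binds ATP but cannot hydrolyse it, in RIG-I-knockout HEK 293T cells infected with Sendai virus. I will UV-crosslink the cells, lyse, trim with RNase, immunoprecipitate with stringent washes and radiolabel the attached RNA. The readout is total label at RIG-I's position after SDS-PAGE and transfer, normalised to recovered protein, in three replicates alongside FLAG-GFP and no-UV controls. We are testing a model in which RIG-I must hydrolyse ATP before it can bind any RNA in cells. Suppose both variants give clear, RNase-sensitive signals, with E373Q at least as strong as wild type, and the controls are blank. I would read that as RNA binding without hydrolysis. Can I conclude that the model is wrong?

The model makes an absolute prediction: RIG-I that cannot hydrolyse ATP should bind no RNA in cells. A convincing counterexample would refute it, so what matters is whether the mutant signal could arise in some other way.

Binding after lysis is one possibility, but UV is applied to intact cells, and stringent washing and SDS-PAGE remove RNA that is not covalently attached. The blank no-UV control confirms this. Direct labelling of the protein, or retention of labelled ATP, would not give an RNase-sensitive signal. A contaminating RNA-binding protein would have to survive the washes, migrate with RIG-I, be absent from the FLAG-GFP sample and supply a signal as strong as wild type, which is a remote combination.

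Hydrolysis might instead be supplied by another RIG-I molecule that loads first and recruits the mutant, but the knockout removes that source. E373Q itself is hydrolysis-deficient, and invoking trace activity would be a strained explanation for undiminished binding.

The remaining concern is what total label represents. The mutant might stay on RNA longer, crosslink more efficiently or bind host RNA instead of viral RNA. It might also change interferon signalling and hence the amount of Sendai RNA available. These possibilities prevent equal signals from being read as equal affinity or specificity. However, each still involves the mutant binding RNA, which the model forbids. The same holds for overexpression, since extra protein cannot bypass a step that is strictly required.

Yes, the proposed result would justify rejecting the model, and the experiment should go ahead as designed. It would show that ATP hydrolysis is not required for RIG-I to bind RNA in these cells.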